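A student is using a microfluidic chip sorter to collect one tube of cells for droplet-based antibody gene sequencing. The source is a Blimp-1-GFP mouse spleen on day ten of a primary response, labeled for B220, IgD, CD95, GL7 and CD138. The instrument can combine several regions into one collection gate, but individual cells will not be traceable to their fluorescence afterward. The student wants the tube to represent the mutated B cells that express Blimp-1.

Pool the GL7-positive GFP-dim cells with all GFP-bright cells inside the B220-positive, IgD-low, CD95-positive gate, keeping clear of conventional B220-intermediate plasma cells.

Question 1. Why should the collection region extend below the usual GL7 cutoff?

Answer. Rising Blimp-1 seems to be accompanied by falling GL7. Bright cells with little or no GL7 are about as mutated as ordinary germinal center cells, and omitting them skews the library toward the beginning of differentiation.

Question 2. Why should that extension cover only bright cells?

Answer. Dim cells without GL7 mostly have germline genes and probably arose outside the follicle. Once pooled, they cannot be removed by their recorded fluorescence. Set the lower edge of dim with wild-type germinal center cells, and use CD138 expression to help locate bright.

Question 3. How can the student verify the choice?

Answer. The pattern has had little replication, so the student should first sort each fraction separately, including the excluded ones, and sequence a few cells. A fraction belongs in the pool if most of its cells show more germline mismatches than follicular B cells do.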